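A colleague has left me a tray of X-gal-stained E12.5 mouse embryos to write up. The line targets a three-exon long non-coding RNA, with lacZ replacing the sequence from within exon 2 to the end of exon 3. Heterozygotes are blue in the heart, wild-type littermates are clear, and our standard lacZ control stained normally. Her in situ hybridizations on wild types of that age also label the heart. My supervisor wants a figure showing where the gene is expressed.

Before writing a legend, I should ask whether this allele could misrepresent the RNA. The trouble I remember arises with a replacement that starts in exon 1 and takes the first intron with it. At Hotair, that design produces the mutant phenotype but no useful stain, although the promoter remains. That is a single locus, and the mechanism is unsettled.

Our cassette starts in exon 2. The first exon and intron are still there, so that concern does not apply. The remaining checks are already on my bench. Clear littermates argue against background activity, the control shows that the reagents worked, and the hybridizations independently put the RNA in the same organ.

I will therefore read the blue as expression in the ordinary way. I will photograph a heterozygote and a wild type under identical lighting, place the hybridization beside them, and report cardiac expression at E12.5. The legend will name the exact allele. The figure needs no further crosses, so I can start this afternoon.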